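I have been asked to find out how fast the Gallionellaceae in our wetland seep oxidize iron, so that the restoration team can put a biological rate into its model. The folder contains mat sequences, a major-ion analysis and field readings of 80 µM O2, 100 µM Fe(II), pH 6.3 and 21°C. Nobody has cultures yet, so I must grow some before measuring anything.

My rates will mean little unless I grow organisms suited to those concentrations. Liquid over flat FeS would let cells sink with their oxides to where oxygen is almost absent. I will therefore set a slanted FeS plug on plain agarose, leaving an exposed shelf to catch them. The liquid above will copy the seep's major ions, and the headspace will start as air. Before inoculating, I will measure both O2 and Fe(II) at the shelf and vary plug size or liquid depth until they approach our readings.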